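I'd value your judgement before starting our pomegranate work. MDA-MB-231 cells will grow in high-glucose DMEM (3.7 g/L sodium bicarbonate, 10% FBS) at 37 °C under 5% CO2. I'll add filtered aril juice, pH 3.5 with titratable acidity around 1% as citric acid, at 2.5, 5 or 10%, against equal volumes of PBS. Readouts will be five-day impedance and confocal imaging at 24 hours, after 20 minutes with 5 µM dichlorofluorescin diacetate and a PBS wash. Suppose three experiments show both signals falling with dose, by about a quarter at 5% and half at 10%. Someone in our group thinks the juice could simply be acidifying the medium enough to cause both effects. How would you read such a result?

The acid suggestion can be checked against your buffer capacity. Juice at 1% citric acid supplies roughly 155 milliequivalents per litre, so your 5% and 10% doses add about 8 and 16. DMEM starts with 44 mM bicarbonate, leaving roughly 37 mM after serum and the largest addition. The top dose consumes enough to leave about 21 mM. Once the extra CO2 has escaped, that means a pH near 7.35 to 7.4, against about 7.6 for the PBS control and 7.5 at the middle dose. This medium runs alkaline under 5% CO2, so the juice leaves it in the physiological range.

Halving growth would probably take a sustained pH below about 7. Dense cultures may drift down with lactate late in the run, but that would not readily explain the 24-hour result. The oxidised probe is also fairly insensitive to pH in this range, and you image after a PBS wash. Equilibrating the dosed medium beforehand will avoid the brief initial dip.

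The juice's other bulk components matter more for attribution. At 10% you add roughly 5 mM citrate, enough to bind much of the calcium and magnesium, and sugars raise osmolality by roughly 50 to 70 mOsm/kg. Either could contribute to lower impedance through spreading or growth, although neither is an obvious explanation for halving the probe signal per cell. A neutralised citrate and sugar mixture would measure their share if you want to credit polyphenols.

I would read the result as a real, dose-dependent effect of the juice, with acidification unlikely to explain it. It reduces the attached-cell signal, most likely through lower growth or adhesion, and lowers the oxidant-probe signal, consistent with an antioxidant effect. It would not yet identify the active components or show that lower oxidant levels cause the impedance change.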